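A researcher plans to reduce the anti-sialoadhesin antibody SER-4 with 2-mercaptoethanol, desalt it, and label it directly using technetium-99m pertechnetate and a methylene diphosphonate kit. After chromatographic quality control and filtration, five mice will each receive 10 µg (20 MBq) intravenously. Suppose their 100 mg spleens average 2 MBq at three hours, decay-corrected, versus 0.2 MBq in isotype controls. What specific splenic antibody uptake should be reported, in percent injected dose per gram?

I first want to know whether counts in the spleen represent antibody, so I'll follow what each step does to it. Mercaptoethanol exposes the thiols that hold technetium, but it can also loosen the antibody, and any left over could compete for the metal. Desalting removes it, and damaged binding sites would tend to lower targeted uptake.

The kit brings stannous tin and diphosphonate. Tin can generate technetium colloid, which lodges in liver and spleen and may pass both a filter and a simple chromatographic check, while labelled diphosphonate goes to bone. Colloid is therefore the more relevant mimic. To explain this difference, however, it would have to deliver an extra 9% of the whole dose to the spleen in the SER-4 preparation alone. Since liver takes most colloid, that implies gross failure of one preparation, which is unlikely with the isotype labelled in the same way. Filters and syringes can retain protein too, but filtration precedes dosing, and I take 20 MBq as the activity delivered.

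Could the label come off in serum? Some transfer to cysteine and other thiols is plausible, but directly labelled IgG generally keeps most of its technetium over three hours. Released pertechnetate goes mainly to thyroid and stomach, and small complexes go to the kidneys. Neither would produce a tenfold splenic preference, whereas accessible sialoadhesin-rich splenic macrophages readily would.

So I can use the counts as given, with no further decay correction. The SER-4 spleens hold 2 of 20 MBq, or 10% of the dose, in 0.1 g, giving 100% ID/g. Controls give 10% ID/g, assuming the same dose and spleen mass. I would report a specific splenic uptake of 90% ID/g at three hours, alongside both unsubtracted values. So high a figure is reasonable because the organ weighs only a tenth of a gram.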